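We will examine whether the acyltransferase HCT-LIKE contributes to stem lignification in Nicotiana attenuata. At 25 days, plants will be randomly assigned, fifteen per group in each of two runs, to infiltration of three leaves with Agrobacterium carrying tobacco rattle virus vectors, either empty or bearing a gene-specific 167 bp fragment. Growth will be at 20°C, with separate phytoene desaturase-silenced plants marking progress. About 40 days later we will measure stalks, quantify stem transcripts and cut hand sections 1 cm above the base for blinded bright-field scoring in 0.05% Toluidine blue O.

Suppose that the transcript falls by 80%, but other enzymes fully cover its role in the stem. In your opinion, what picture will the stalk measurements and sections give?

Toluidine blue reports wall chemistry, turning lignified walls blue-green and pectin-rich, unlignified walls purple. It responds to the walls the plant has built, whichever enzyme supplied the precursors. Stalk height and diameter likewise reflect overall growth and support. If other enzymes fully cover the role, neither readout has a way to register the missing transcript, so any difference would need another source.

One candidate is the virus. TRV can reduce growth, and an empty vector can cause stronger symptoms than one carrying an insert, which could leave your controls somewhat shorter. However, both groups are infected and share the same cool conditions. To mimic a lignification defect, the imbalance would have to alter the mature xylem at the stem base, and a modest difference in vigour is unlikely to do that. Noting symptoms at harvest will help you interpret any small height offset.

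Another is uneven hand sectioning, since thicker slices look darker and can obscure the hue. That adds scatter, but it should not favour either group or turn a lignified ring purple. Nor should old, pre-silencing wood be much of a concern, because you infiltrate at the rosette stage and most stalk tissue forms afterwards.

I would expect the silenced plants to look essentially like the empty-vector plants in both runs, with upright stalks of overlapping height and diameter. Sections should show a continuous blue-green xylem ring of similar width, open vessels, and purplish cortex and pith, with no consistent difference in scores. The transcript assay would be the only clear separation. That would show that an 80% knockdown causes no gross lignification defect under these conditions. It would not prove compensation or exclude a normal contribution, since sufficient residual enzyme, or no role in lignification at all, would give the same picture.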